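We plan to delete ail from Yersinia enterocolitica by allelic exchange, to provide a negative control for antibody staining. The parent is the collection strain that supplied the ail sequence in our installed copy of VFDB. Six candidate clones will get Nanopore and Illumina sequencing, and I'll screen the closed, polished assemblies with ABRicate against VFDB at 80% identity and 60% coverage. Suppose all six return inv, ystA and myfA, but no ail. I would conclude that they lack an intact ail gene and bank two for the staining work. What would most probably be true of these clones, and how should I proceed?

The first thing to settle is whether an intact ail could be present yet go unreported. Sequence divergence or a missing database entry can cause that, but your parent supplied the very sequence in your installed database, so a retained copy should match at essentially full identity and coverage. A gene can also disappear into an assembly gap, but that is very unlikely in closed genomes built from long reads and polished with short ones. Recovering inv, ystA and myfA shows that the search ran properly on the expected organism.

Next come the usual failures of allelic exchange. A clone that reverted to wild type would still return ail. So would an unresolved single crossover or a clone with an intact copy elsewhere, since you are searching the whole assembly. A remnant shorter than 60% of the gene could go unreported, but that is compatible with your claim that no intact gene remains, and a designed deletion often leaves a short scar anyway. A small parental subpopulation could be lost from the consensus, though ordinary single-colony purification makes that a minor concern.

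Could something other than the intended deletion produce the same result? A larger loss around the locus could, but it would still remove ail, and your assemblies already contain the junction that distinguishes the two. Any antibody binding to related outer membrane proteins would be background that this control is meant to reveal.

These clones would very probably be true deletion mutants, unable to make full-length Ail, and I would be confident in your conclusion. Go ahead as planned, bank two whose assembled junctions match your design, and stain them alongside the parent grown under the same conditions.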